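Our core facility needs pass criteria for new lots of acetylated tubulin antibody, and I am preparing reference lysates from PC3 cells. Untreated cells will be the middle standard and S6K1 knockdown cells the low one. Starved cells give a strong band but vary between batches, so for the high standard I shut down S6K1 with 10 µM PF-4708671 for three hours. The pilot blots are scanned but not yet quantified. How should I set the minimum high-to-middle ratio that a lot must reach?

Verify the order of your standards before setting any cutoff, because the intended high standard will probably read below the middle one. A good antibody would then fail your test.

Although starvation and PF-4708671 both silence S6K1, starvation decreases its Thr389 phosphorylation and the inhibitor increases it. Tubulin acetylation seems to depend on the dephosphorylated protein, so inhibited cells tend to resemble your knockdown. That explanation is unconfirmed, and the drug effect has not been widely reproduced, so rank the lysates yourself.

Using a trusted antibody lot, run all three beside a starved lysate within the linear detection range. Normalize each acetylated band to total α-tubulin, and scale the untreated value to one. Also measure phospho-S6 and phospho-Thr389 with their totals. Weak phospho-S6, strong phospho-Thr389 and reduced acetylation would indicate a correctly treated batch, and adding more drug would probably lower the signal further.

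Make the high standard from one large starved batch, and freeze single-use aliquots to avoid batch variation. Then derive your minimum ratio from repeated runs of that material with the trusted lot.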